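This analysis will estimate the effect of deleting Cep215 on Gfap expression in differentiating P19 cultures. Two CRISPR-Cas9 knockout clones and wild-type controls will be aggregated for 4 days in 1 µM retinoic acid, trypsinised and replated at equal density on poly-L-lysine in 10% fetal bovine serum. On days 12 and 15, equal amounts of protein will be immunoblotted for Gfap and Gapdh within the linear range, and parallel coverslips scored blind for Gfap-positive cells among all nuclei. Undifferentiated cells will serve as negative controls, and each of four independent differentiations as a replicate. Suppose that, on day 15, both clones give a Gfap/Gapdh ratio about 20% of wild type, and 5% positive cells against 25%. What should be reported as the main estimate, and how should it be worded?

Your two measurements agree in size. The blot gives 0.20 of wild type, and the counts give 5/25, also 0.20. Dividing one by the other suggests roughly unchanged Gfap per positive cell, so the reduction mainly reflects a smaller share of cells expressing it. Saturation is not a concern within the linear range, and Gapdh would have to rise about fivefold at equal protein loading to create the effect, which is implausible and would not explain the counts.

Timing deserves thought, because glia appear late in P19 cultures and other cells keep dividing in serum. Delayed differentiation or altered growth could therefore contribute. Either would still be an effect of the deletion on these cultures, and the day 12 data will help describe it. A clonal peculiarity is less likely given that both clones agree.

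Report the roughly 80% reduction as the main estimate: "On day 15, Gfap/Gapdh in both Cep215-knockout clones was about 20% of wild type, and Gfap-positive cells made up 5% of the culture, compared with 25%." Give each clone's confidence interval from the four differentiations. Word it as reduced Gfap expression in the culture, without claiming a fivefold drop within each astrocyte or a permanent block in differentiation.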